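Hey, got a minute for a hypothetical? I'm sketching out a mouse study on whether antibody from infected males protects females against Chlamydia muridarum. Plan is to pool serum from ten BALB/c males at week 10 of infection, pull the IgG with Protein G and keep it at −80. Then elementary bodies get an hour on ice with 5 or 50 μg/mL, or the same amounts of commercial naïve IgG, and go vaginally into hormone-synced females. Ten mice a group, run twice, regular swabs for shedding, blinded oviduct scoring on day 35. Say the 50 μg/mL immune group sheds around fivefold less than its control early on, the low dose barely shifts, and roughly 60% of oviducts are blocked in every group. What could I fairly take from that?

Let's imagine we reached the wrong conclusion with every control looking fine, and work backwards. One unseen difference is that our immune IgG is home-purified while the control is bought. Could leftover elution buffer or another serum component be harming the bacteria? Assuming a neutralized stock of a few mg/mL, we dilute it roughly fiftyfold to reach 50 μg/mL. A contaminant would then have to cause a fivefold effect after an hour on ice, which is much less likely than specific antibody binding. Preservative in the commercial IgG would, if anything, shrink our difference.

Next, could antibody carried into the swabs suppress the culture readout? An inoculum of roughly 10 to 20 μL delivers at most about a microgram. After days of leakage and turnover, followed by dilution in swab medium, very little should remain, and even 5 μg/mL barely worked with direct preincubation. We can set that aside.

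The step that does limit our interpretation is the hour in the tube. Antibody meets the bacteria before the mouse does, so neutralization or clumping could lower the effective inoculum, and coating could also speed clearance after delivery. These are all real antibody effects, but shedding can't separate them. The organisms that escape produce uncoated progeny, which can multiply and ascend, so lower early shedding and unchanged blockage fit together comfortably.

We could fairly say that pre-coating with this pool of IgG from infected males reduces early shedding about fivefold at 50 μg/mL, with little effect at 5 μg/mL, and gives no detectable protection against oviduct blockage. With twenty mice per group, and paired oviducts that aren't independent, a modest change in pathology could be missed. We would have evidence of partial early protection in this pre-coating model, without having shown that antibody in semen does the same during natural transmission.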